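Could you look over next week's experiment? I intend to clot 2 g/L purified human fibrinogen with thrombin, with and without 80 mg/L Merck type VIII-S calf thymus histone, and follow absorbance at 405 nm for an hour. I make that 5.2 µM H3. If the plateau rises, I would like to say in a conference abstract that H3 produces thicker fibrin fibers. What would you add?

That abstract would overstate your H3 dose and could misname both the active protein and the structural change. Tryptic LC-MS/MS puts H4 and H2 variants at the top of VIII-S, with H3 only a minor ingredient. Here is what I would do.

First, examine your lot on a 15% SDS gel beside known amounts of each purified core histone. Quantify H3 by immunoblot if it does not resolve, and verify the components by LC-MS/MS.

Second, keep 80 mg/L as a reasonable starting dose, but call it mixed core histones unless the check shows otherwise. Your 5.2 µM must be multiplied by the measured H3 mass fraction.

Third, add clots containing recombinant or individually purified H3. This matters most, as the other histones may produce whatever change you see.

Finally, measure the fibers by electron microscopy. VIII-S can shift their thickness in either direction, and in your system a higher plateau can accompany thinner fibers.

Claim that H3 thickens fibers only if the micrographs of the pure H3 clots show it.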